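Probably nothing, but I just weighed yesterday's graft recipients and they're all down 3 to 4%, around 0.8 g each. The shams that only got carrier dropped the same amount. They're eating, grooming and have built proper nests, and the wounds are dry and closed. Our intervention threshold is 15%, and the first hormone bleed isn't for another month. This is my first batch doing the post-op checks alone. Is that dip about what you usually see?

Yes, a 3 to 4% dip the day after surgery is normal. Anaesthesia and a few hours of eating and drinking less easily account for 0.8 g, and the matching drop in the shams points to the procedure itself. Eating, grooming, good nests and dry wounds are just what you want, and proper nests are a particularly good sign that they're comfortable.

Weight usually bottoms out in the first two or three days and is back to baseline in about a week, so this won't affect a bleed a month away. For the next few days:

- Weigh at the same time each day, since normal daily swings can be as large as this dip.
- Finish the pain relief as your protocol specifies, even though they look well.
- Put some moistened chow or gel on the cage floor, for shams and grafted mice alike.
- Write each mouse's 15% cutoff in grams on its record, so there's no arithmetic to do during checks.

I'd only call the vet or a senior colleague ahead of that threshold if a mouse keeps losing weight beyond day three, stops eating, becomes hunched or quiet, or has a swollen or open wound. Nothing you've described suggests that, so record today's weights and carry on. You're checking all the right things.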